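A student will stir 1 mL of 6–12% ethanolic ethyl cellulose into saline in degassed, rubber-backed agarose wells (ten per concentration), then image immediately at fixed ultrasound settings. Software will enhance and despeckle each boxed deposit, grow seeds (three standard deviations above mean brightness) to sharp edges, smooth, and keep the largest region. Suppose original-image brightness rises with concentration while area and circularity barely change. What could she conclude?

Each millilitre delivers roughly 60 to 120 mg of ethyl cellulose, which precipitates as water replaces ethanol. The polymer available to scatter sound therefore doubles while the added volume stays constant. Solvent exchange takes roughly ten seconds across 0.1 mm and a quarter of an hour across 1 mm, so stirred strands and surfaces precipitate promptly, although thicker lumps may retain liquid cores. The images describe freshly formed deposits.

Automatic outlining could distort the comparison by missing dim gel or including bright artefacts. However, the three-standard-deviation threshold only places the seeds, and sharp edges set the boundary. Rubber backing limits reflections, degassing removes background bubbles, and keeping the largest region discards isolated specks. If much dim gel were missed at 6%, area should grow with concentration, and selecting only the brightest parts would tend to flatten the brightness trend. Nearly constant area and circularity make an error large enough to create that trend unlikely. Brightness is also read from the original images, so enhancement does not inflate it.

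Mixing ethanol with saline can release dissolved air, roughly tens of microlitres at most, and bubbles scatter strongly. The ethanol supplied falls by only about 6% across the series, however, while the polymer doubles, so gas supply alone would not explain rising brightness. Richer gels may trap more bubbles, but that would still be a concentration-dependent property of the deposit. It would affect the explanation for the echoes without undoing the comparison.

She can conclude that, at these settings, raising ethyl cellulose from 6% to 12% makes freshly formed deposits more echogenic, with little change in their imaged area or circularity. That conclusion applies to a fixed volume stirred into these wells, and the size and shape of deposits injected into tissue would need their own measurement.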